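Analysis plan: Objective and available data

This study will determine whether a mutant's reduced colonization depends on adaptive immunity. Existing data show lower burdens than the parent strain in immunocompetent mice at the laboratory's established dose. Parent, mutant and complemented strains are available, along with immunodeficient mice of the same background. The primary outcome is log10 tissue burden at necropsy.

Because a permissive host may let a poor colonizer catch up, equal burdens at one dose will be treated as inconclusive. We will pilot parent and mutant in immunodeficient mice at the established dose and tenfold below it. A dose giving strain separation and reliable, readily measurable parental infection will be retested with all three strains, using about ten fresh mice each. For every dose, we will report mean log10 parent burden minus mean log10 mutant burden. A confirmed gap will indicate a function independent of adaptive immunity, without excluding additional immune evasion.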